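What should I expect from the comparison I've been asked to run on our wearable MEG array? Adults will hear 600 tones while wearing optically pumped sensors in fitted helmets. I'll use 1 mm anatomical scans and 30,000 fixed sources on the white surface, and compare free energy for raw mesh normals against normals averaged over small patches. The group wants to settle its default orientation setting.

One candidate is just a smoothed copy of the other. A contest between near neighbours tends to end in a draw when their separation is below what the apparatus can discriminate, and a draw says nothing about more distant alternatives.

Smoothing should shift these normals by around 10°, much as restoring full resolution would. With cryogenic sensors neither improves fit, probably because it takes about 15° to make a detectable difference. I therefore suspect that most free energy differences will fall between −3 and 3, and that we'd settle on raw normals without having tried a serious rival. Sensors on the scalp may discriminate more finely, though, so I can't simply borrow that threshold.

The rival to include is the link vector from each white vertex to its pial counterpart. It sits about 25° from the normal and usually wins in cryogenic MEG. I'll decimate once, carry that vertex selection over to the second surface, and generate lead fields from the unit links. Simulated patches at our noise level, misoriented in 7° steps, should show where free energy slips by 3. Then I'll run all three models on the same recordings, and recommend links if they consistently beat raw normals by more than 3.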